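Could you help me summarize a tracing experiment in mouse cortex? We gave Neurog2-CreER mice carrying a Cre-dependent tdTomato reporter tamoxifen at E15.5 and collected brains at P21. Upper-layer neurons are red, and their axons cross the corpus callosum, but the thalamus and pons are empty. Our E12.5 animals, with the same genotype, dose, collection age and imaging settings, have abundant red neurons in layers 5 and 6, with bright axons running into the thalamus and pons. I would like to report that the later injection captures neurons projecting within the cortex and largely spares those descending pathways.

An axon becomes visible only when its neuron has recombined and the reporter is detectable in that kind of neuron. An empty target can therefore mislead when the reporter has never been shown to display the cells that supply it. In that case, you would need a positive control and a repeat induction with another reporter.

Your E12.5 animals already settle this. The same reporter, at the same collection age and settings, fills exactly the pathways you want to exclude. You can attribute their absence after E15.5 to induction time and proceed without another cross.

1. Choose matched sections through the cortex, corpus callosum, thalamus and pons in both groups, and code the images so that scoring is blind.
2. Draw the cortical layer boundaries from a nuclear counterstain, then count red neurons in each layer.
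3. Calculate density as labeled neurons divided by the length of layer sampled. Calculate composition as the count in each layer divided by all labeled neurons counted. The first describes how heavily a layer is labeled, and the second gives its share of the population.
4. Measure the area occupied by red fibers in each target, using the same background subtraction and threshold throughout.
5. Follow the callosal bundle from its source through neighboring sections. Both hemispheres contain labeled neurons, so avoid scoring their local processes as incoming axons.
6. Average sections within each mouse, and compare induction times with every animal and its litter shown.

If the measurements bear out your images, report that E15.5 induction preferentially tags upper-layer neurons, including callosal neurons, and largely spares those projecting to the thalamus and pons. Put the E12.5 images in the same figure so that readers can see how those pathways look when they are tagged.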